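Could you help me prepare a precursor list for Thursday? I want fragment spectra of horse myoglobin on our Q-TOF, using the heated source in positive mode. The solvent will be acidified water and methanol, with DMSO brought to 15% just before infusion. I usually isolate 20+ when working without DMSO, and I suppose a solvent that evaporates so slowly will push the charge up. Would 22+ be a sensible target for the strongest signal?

Aiming higher is the natural first move, but expect the opposite here. Above about 3% DMSO, myoglobin's average charge drops, reaching one to three charges lower near 15%. Both 22+ and your usual 20+ could miss the strongest peak. Labs do get different results, so begin Thursday by comparing full spectra with and without DMSO, keeping protein, acid and source settings identical. Leave the scan wide, with extra room toward higher m/z. Pencil in 17+ to 19+, and take your final precursor from the spectrum measured at 15%.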